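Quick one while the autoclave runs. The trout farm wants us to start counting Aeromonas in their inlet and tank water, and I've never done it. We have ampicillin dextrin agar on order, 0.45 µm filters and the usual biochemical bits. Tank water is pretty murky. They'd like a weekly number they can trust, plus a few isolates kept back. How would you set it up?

I'd base it on EPA Method 1605, which uses your ampicillin dextrin agar with ampicillin at 10 mg/L plus vancomycin at 2 mg/L. Sample the same points at the same time each week, before feeding, keep the bottles chilled and filter that day.

Start with 100, 10 and 1 mL of inlet water, and the equivalent of 1, 0.1 and 0.01 mL of tank water, which should avoid clogging. Add small volumes to about 20 mL sterile buffer so they spread evenly. If solids still interfere, spread 0.1 mL directly. Run duplicates, a blank and an A. hydrophila control.

Incubate at 35°C for 24 hours and count yellow colonies, ideally 20 to 80 per filter. Subculture ten per sample onto tryptone soya agar before testing, because acid from dextrin can give false negative oxidase results. Count those positive for oxidase, trehalose fermentation and indole as confirmed, and scale your CFU per 100 mL by that fraction. Freeze a few of differing appearance in 20% glycerol at minus 80°C.

Tell the farm this counts motile, mesophilic Aeromonas and will miss A. salmonicida, so furunculosis concerns need fish sampled through their vet. Log water temperature too, and collect six to eight weeks of baseline, since a sustained rise in tank relative to inlet means more than any single count.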